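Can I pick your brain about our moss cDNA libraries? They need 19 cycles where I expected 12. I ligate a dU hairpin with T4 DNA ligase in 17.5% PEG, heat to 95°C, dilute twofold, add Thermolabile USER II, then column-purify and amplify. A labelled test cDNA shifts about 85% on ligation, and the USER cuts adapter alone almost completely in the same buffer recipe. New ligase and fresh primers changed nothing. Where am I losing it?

My best bet is the USER step. Thermolabile USER II can leave most ligated hairpins uncut in a heated ligase/PEG mix, even diluted, while cutting free adapter well in the same buffer recipe. Unopened hairpins amplify poorly.

The cause is unclear, but purifying first should fix it. Bring the cooled ligation to 50 µl, clean up on an RNA Clean & Concentrator column and elute in 16 µl water. Add 2 µl each of 10× CutSmart and USER II, incubate for 15 minutes at 37°C, then purify again and retitrate cycles.

To confirm, take your labelled cDNA through both workflows, running equivalent fractions on a denaturing gel after ligation, heating, USER and each column. The ligated band should shorten with USER.

Seven cycles is roughly 100-fold, so there may be a second loss. Short, single-stranded cDNA can bind columns poorly, so if recovery is low, try an oligo cleanup kit or ethanol precipitation with glycogen. Otherwise, suspect scarce or poorly ligating moss cDNA. Check RT yield by qPCR, repurify the RNA, and remove leftover RT primer, which competes for adapter.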